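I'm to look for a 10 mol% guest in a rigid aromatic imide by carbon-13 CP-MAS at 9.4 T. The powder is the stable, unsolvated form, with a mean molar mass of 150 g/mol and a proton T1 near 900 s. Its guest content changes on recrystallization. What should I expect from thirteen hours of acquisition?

I'd be averaging a faint signal from a system that is slow to recover. Signal-to-noise grows only as the square root of the repetitions, so the recovery time sets what can be seen. Here a delay of 1.3 times T1 allows forty scans. I expect host peaks, with the guest easily mistaken for absent.

Faster relaxation needn't involve dissolving anything. Dry milling with copper(II) chloride can take an aromatic amide from over 1000 s to about 1 s with its polymorph intact, probably through spin diffusion to the copper. For an imide, that is only a prospect to test.

I'll mill 100 mg with 1.5 mg of anhydrous CuCl2, about 1.6 mol%, at 30 Hz for 30 minutes. If diffraction before and after shows no new phase, halo or peak shift, I'll remeasure T1 and set the delay to 1.3 times that.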